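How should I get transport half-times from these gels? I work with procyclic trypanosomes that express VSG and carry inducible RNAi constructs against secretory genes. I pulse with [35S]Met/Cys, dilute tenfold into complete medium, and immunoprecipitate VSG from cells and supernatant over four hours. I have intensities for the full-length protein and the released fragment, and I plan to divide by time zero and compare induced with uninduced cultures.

A quick fit could make transport look slower than it is. Some lines like yours keep incorporating label for up to 30 minutes after dilution. New VSG then hides early losses, and your time-zero denominator is too small.

Add the full-length and released signals at each time. That sum should be roughly constant, and a sustained climb means labeling continued. The effect is known from only a few related lines, so test yours. Sample induced and uninduced cultures at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide. Try 10–100 µg/mL final and find the lowest dose that stops incorporation.

If the drug-free sum is flat, use your existing data. If it climbs, repeat the experiment with cycloheximide already in the prewarmed chase medium for every culture. Normalizing to the peak won't rescue the old gels, because transport was under way by then.

Fit the full-length fraction from three biological replicates to exp(−kt), and report ln(2)/k with a confidence interval. Also compare late decay with and without the drug, which could itself affect trafficking.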